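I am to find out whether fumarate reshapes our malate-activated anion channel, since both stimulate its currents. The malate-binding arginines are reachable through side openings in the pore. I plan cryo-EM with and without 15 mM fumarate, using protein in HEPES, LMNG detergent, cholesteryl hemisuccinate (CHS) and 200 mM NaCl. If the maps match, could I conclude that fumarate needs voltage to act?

My comparison cannot reveal the influence of anything common to both tubes. A supporting ingredient, if plentiful enough, can suppress the very binding under study. Plant microscopists meet this when salty washes leave some antibodies staining faintly, probably by weakening their grip, so that a cell wall sugar seems scarce.

What is plentiful from my channel's point of view? CHS looks minor in the recipe, but it collects in the micelle, and it carries a carboxylate as fumarate does. Its sterol can wedge into those openings and put succinate on the malate sites, apparently holding the pore plugged with lipid. I suspect that fumarate would be shut out too. I would then be crediting voltage for an additive's effect.

So matching maps would let me write only that no fumarate-dependent change was detected in CHS. To say more, I need protein extracted in dodecyl maltoside and exchanged into LMNG, with no CHS in either. I will image it with and without fumarate, and sort both datasets equally thoroughly by pore and lipid density, with no symmetry imposed, looking for unplugged particles.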